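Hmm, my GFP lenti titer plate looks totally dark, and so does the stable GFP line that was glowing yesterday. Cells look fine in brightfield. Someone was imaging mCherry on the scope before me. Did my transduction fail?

Probably not. Your stable GFP line is a positive control, and since it has gone dark too, the scope is the likely problem. My bet is that it's still set up for mCherry.

Put the stable line back on and select the GFP or FITC filter cube, plus the 470 or 488 nm source if the channels switch separately. You should see blue light at the sample (don't look into the beam). Green or yellow means you're still on the mCherry settings. If there's no light, check that the shutter is open and the lamp is on and turned up. If someone switched off a mercury lamp, let it cool for about 30 minutes before restarting.

If the light is blue but you still see nothing, turn off the brightfield lamp, check that the light path goes to the eyepieces or camera you're using, and reload your usual GFP exposure and display settings. Should that fail, try another scope or a flow cytometer.

Once the stable line glows, look at the titer plate again, starting with the wells that got the most virus. Expression usually needs 48 to 72 hours and may be dimmer than in your stable line. Only suspect the transduction if those wells are still dark then. Keep the plate in the incubator while you sort out the scope.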